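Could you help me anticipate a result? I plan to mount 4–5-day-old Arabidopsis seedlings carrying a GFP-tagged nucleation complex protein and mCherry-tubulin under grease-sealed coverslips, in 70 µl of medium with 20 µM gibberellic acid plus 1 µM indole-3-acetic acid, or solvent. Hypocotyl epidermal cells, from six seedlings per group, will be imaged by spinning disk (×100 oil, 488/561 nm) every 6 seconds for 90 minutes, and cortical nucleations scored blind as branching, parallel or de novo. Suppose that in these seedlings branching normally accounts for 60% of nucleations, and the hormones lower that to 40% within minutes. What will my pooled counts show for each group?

Let's start with what each cell experiences. One frame every 6 seconds for 90 minutes gives us about 900 exposures per channel, so we should ask whether the light itself could change nucleation. Blue light activates phototropins, which can reorganize cortical arrays, most strikingly in dark-grown hypocotyls. Much of that response comes from katanin severing at crossovers, though, and our GFP marker lets us separate true nucleations from regrowth of severed ends. Both groups also get the same light. To erase a 20-point gap, it would have to override the hormone response almost from the start, whereas a modest shared shift is more plausible at ordinary spinning disk settings.

Next we have bleaching, which could hide parallel events preferentially because they lie along existing microtubules. Suppose we missed a fifth of all nonbranching events. Our 60% would read as 65% and our 40% as 45%, leaving the gap intact.

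Then there is the seal. Our 70 µl holds roughly 18 nmol of oxygen, and a small seedling uses perhaps a few nanomoles an hour, with photosynthesis offsetting some of that if it is green. With one seedling per mount, severe hypoxia is unlikely over this period. Steady microtubule growth rates and branching fractions between the early and late solvent frames would confirm that the cells are coping.

So we should expect pooled counts of about 60% branching with solvent and about 40% with hormones, with parallel and de novo events together rising from 40% to 60%. The onset barely dilutes this: even ten recorded minutes at the old proportion would give us about 42%, assuming a steady nucleation rate. Your premise doesn't fix the total counts or the split between parallel and de novo events, but the drop in branching should show clearly.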